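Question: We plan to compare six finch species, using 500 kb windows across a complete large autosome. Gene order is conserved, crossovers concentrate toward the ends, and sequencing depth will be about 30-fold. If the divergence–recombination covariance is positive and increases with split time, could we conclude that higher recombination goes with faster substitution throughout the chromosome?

Best answer: "Throughout" is a local claim drawn from a pooled number, and one compartment can drown out another. Cell biologists meet this when DLC1 suppresses Rho signalling at a cell's bottom membrane, yet whole-cell activity looks undiminished.

If your chromosome ends diverge quickly, they could similarly conceal the interior. In great apes, dropping the ends can turn a positive, rising covariance into a negative, falling one, possibly exposing purifying selection. Results vary among labs, and finches may differ.

Check by plotting divergence along the chromosome for progressively older splits. If the ends bend upward, repeat your analysis on the middle half and at neighbouring cutoffs. Report both versions, and extend your conclusion to the interior only if its own covariance rises.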